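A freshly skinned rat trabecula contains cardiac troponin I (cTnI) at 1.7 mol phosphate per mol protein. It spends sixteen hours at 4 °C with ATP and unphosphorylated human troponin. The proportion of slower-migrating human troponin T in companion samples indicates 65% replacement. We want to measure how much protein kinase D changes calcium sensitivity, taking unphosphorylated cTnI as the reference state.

Begin by counting the sources of phosphate. With starting level P and exchanged fraction f, the remaining native protein contributes (1 − f) × P, here about 0.6.

Skinning probably also leaves kinases that phosphorylate incoming protein in the cold. Calling the net overnight addition K gives:

Morning phosphorylation = (1 − f) × P + K.

The total can approach one phosphate per molecule. Since a single phosphate can lower calcium sensitivity, this background can conceal the response to protein kinase D.

Perfect kinase inhibition would eliminate K but leave the first term. Dephosphorylating beforehand would eliminate P but leave K. Dephosphorylating afterwards removes both, which fixes the order of work.

1. Mount the exchanged trabecula and withdraw ATP through three washes in rigor buffer containing 25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT.
2. Supply the phosphatase's metal through three washes in the same buffer with 1 mM MnCl₂, omitting the chelator EGTA.
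3. Add lambda phosphatase at 3,000 units/mL and allow one hour at room temperature.
4. Return to relaxing solution for three ten-minute washes, set sarcomere length and record immediately.

To verify the result, separate fresh, exchanged, treated and time-matched kinase-free samples on Phos-tag Westerns. The bands carry zero, one or two phosphates, so their weighted mean is (1P + 2 × 2P)/(0P + 1P + 2P). Treated samples should fall below 0.1. Use standards for both species, because singly phosphorylated human cTnI runs with unphosphorylated rat cTnI. Overnight kinase activity is inferred from limited evidence, so estimate K yourself by subtracting 0.6 from the exchanged value.

The phosphatase also acts on other myofilament proteins and raises pCa50 by roughly a tenth of a unit. The kinase effect is therefore each trabecula's change from its own dephosphorylated baseline, and it may involve several substrates.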